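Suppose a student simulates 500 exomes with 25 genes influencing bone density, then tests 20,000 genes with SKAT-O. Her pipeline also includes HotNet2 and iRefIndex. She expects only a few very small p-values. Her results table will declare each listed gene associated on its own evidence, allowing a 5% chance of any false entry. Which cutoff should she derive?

Start with how the p-values arise. Each test pools one gene's rare variants, and few people carry them, so causal genes often miss significance. When selecting HotNet2's input, this makes strict cutoffs costly: they lose sensitivity or leave too few genes to run. That task calls for a false discovery rate below 0.5 with a floor of 20 genes.

Her table, however, makes individual claims of association, so the ordinary derivation applies.

1. For a null gene, a calibrated test gives p ≤ t with probability at most t.
2. Across m genes, the probability of any false positive cannot exceed the sum of those probabilities, mt, whatever the dependence between tests.
3. Requiring mt ≤ 0.05 gives the Bonferroni threshold, t = 0.05/m.
4. With m = 20,000, this is 2.5 × 10⁻⁶.

Heat diffusion enters nowhere in this argument, and padding the table to 20 entries would destroy its error guarantee. She should list only genes with p ≤ 2.5 × 10⁻⁶, however few there are.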